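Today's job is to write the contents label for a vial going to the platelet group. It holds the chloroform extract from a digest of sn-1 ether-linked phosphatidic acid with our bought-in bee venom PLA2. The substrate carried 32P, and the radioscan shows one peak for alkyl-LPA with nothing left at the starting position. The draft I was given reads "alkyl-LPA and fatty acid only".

The word "only" bothers me. This enzyme can come with apparent phosphatase activity, which would strip the label from alkyl-LPA and leave alkylglycerol, the ether counterpart of monoglyceride, in the vial. No radioscan would show it.

I need a second plate, run in hexane/diethyl ether/acetic acid (60:40:1) with alkylglycerol and fatty acid standards, then stained with primuline. I also need aqueous phosphate counts, cleared of LPA, against an enzyme-free blank. Unless both checks show negligible breakdown, I will write "crude alkyl-LPA with fatty acid and possibly alkylglycerol".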